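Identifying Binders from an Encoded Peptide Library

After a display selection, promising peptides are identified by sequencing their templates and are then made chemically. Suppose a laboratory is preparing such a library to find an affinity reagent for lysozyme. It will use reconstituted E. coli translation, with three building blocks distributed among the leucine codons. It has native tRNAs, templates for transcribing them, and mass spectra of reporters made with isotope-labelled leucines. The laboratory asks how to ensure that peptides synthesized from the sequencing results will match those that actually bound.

Most people would first swap just the broad wobble readers for transcripts. However, the remaining native tRNAs can capture those weaker transcripts' codons, making templates misreport their peptides. Hyperaccurate ribosomes do not close this gap, because they refuse an anticodon G opposite a third-position A but accept a C.

Build the library with transcripts for every leucine isoacceptor, together with hyperaccurate ribosomes. Rerun the reporters with equally abundant charged tRNAs, divide each overlap-corrected peak by their total, and base the decoding table on the dominant readers. Verify it with the actual building blocks before selecting.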